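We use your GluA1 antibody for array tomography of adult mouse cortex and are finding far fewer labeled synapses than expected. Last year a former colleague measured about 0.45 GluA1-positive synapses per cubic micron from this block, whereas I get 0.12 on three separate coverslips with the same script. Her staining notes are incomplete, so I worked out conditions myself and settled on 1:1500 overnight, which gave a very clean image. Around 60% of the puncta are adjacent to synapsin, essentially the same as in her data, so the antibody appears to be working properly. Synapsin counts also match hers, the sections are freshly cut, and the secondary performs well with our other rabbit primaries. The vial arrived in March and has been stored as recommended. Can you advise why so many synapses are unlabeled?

The likeliest cause is that 1:1500 is too dilute. With too little antibody, synapses with few receptors fall below detection, and nonsynaptic puncta can disappear at about the same rate. The image therefore looks clean and the 60% adjacent to synapsin holds steady even as density falls severalfold. That figure reflects specificity and says little about how many synapses you miss.

I would work through the following:

1. Stain neighboring ribbons overnight at 4 °C at 1:50, 1:150, 1:500 and 1:1500, with a no-primary control and identical imaging settings. Choose the most dilute condition that keeps GluA1-positive synapse density near its maximum, and accept a lower density only for a substantial gain in the percentage at synapses. Estimate chance overlap by rotating one channel, and subtract it.
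2. If the synapses are visible but uncounted, compare your exposure and threshold with hers. The same script can miss puncta in dimmer images, and her original files may record the settings.
3. If density levels off well below 0.45 even at the concentrated end, compare buffers. A usual starting point is five minutes in 50 mM glycine in TBS, then blocking and antibody incubation in TBS with 0.1% BSA and 0.05% Tween 20. Check that you are sampling the same cortical layer, too.

If density is still climbing at 1:50, try 1:25. If counts stay low, send us the lot number and titration images so we can investigate the vial, ideally against another lot.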